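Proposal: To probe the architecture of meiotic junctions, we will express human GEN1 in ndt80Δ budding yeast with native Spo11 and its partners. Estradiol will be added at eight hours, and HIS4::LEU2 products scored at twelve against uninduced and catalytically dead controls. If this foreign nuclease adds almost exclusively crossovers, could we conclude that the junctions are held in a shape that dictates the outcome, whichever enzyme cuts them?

Review: Most readers will ask whether estradiol or an abundant foreign protein could itself alter recombination, but the dead enzyme covers that. My concern is that the probe is meant to report on one stored population, while newer material continues to pass through the same cells. A probe that also acts on that material can erase products that would otherwise have formed. Inactive controls can't correct for this, since the loss occurs only where the probe is active.

Spo11 keeps cutting during an ndt80Δ arrest, supplying young intermediates that mature into noncrossovers. Constitutively active Yen1, the yeast relative of GEN1, probably cleaves these as well. It appears to add almost only crossovers while breaks continue, yet yields about equal numbers once they cease. I would suspect the same of GEN1, so your proposed result would not establish anything about junction shape.

Please revise the design so that junctions form normally, breakage is then stopped, and GEN1 arrives after the background has settled. REC104-FRB in an anchor-away strain allows this. Add 1 µg/mL rapamycin at 80–85% full synapsis, typically seven hours, and allow about an hour for breaks to subside. Junctions, crossovers and noncrossovers should all hold steady with rapamycin alone. Then induce with 4 µM β-estradiol and measure both gains within that culture. Pursue the architectural explanation only if a strong crossover excess survives.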